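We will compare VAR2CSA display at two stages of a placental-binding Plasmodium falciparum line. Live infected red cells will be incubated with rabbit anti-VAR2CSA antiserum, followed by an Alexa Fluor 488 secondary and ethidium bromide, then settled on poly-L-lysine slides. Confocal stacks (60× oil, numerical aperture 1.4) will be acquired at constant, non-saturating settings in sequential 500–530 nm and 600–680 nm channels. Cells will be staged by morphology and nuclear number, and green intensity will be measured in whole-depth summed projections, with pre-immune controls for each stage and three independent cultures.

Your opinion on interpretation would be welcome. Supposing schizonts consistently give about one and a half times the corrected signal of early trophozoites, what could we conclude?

My first question is whether anything besides surface antibody could make a schizont greener. Schizonts contain more nucleic acid and haemozoin, so they will have more ethidium signal and possibly more background. But ethidium emits very little at 500–530 nm, the channels are acquired sequentially, and the stage-matched pre-immune controls contain the same dye and pigment. Whatever these contribute should be subtracted, leaving far too little to explain a 50% increase.

Next I wonder about geometry, because infected cells become rounder as they mature. That could mislead in a single plane or a maximum projection, but summing the whole depth collects signal from the entire membrane. Pigment shadowing and the mismatch between oil and aqueous medium should have modest effects over a few micrometres, and shadowing would tend to dim the schizonts.

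Finally, very late schizonts can become leaky, allowing antibody to reach internal VAR2CSA, which pre-immune serum would not reveal. To account for the whole difference, internal staining would have to supply about a third of the schizont signal. Intact infected cells exclude IgG, and that much internal fluorescence would be conspicuous in the stacks. I would exclude any ruptured or internally stained cells, but I expect them to be a small minority.

I would therefore conclude that schizonts of this line display more antibody-accessible VAR2CSA per cell than early trophozoites, with about 1.5 times the antibody binding. That is biologically reasonable, since early trophozoites are still delivering the protein to the surface. The ratio approximates relative surface abundance, provided epitope accessibility is similar at both stages. It does not by itself show that synthesis continues in schizonts or that they adhere more strongly to placenta.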